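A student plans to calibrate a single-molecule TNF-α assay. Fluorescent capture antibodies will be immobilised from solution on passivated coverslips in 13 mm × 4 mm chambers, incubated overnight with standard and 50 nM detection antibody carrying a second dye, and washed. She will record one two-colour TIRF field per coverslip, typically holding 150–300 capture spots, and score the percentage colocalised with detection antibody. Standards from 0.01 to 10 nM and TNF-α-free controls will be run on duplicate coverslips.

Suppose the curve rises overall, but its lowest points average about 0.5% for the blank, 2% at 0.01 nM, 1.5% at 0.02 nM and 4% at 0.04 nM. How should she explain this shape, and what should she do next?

With only one field per coverslip, these percentages rest on very few molecules. Duplicates supply 300–600 capture spots in total, so 2% represents roughly 6–12 colocalised spots, 1.5% about 5–9, and the blank about 2–3. Counting error alone is around 0.5–0.8 percentage points for those two standards, before any variation between fields. Scoring a percentage corrects for antibody density, but cannot remove this error.

The dip at 0.02 nM is therefore well within sampling noise and needs no biochemical explanation. A hook effect would not appear at such low concentrations, and the underlying curve most probably rises steadily. The same noise leaves the two lowest standards poorly separated from the blank, so she cannot yet set a detection limit.

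She should image roughly 20 or more well-spaced fields per coverslip, including the blanks, aiming for at least 100 colocalised spots per low standard, which gives about 10% counting error. She should then pool counts within each coverslip, use independent coverslips as replicates, and refit the curve.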